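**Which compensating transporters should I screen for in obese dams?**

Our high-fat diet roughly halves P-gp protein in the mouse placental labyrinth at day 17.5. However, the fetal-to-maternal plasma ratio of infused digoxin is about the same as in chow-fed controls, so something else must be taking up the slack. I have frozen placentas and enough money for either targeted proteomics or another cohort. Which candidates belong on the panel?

Spend the money on the cohort, because these data give you little reason to suspect compensation. Halving placental P-gp should raise the digoxin ratio by less than a fifth, which is easily lost in scatter.

In mice, the pump lies at the interface of two syncytial layers whose cytoplasms are linked by gap junctions. Digoxin is slim and crosses membranes slowly, so it probably takes the junctions and misses the pump. That route is inferred and has not been tested by blocking it.

Repeat the measurement with paclitaxel, which is wider and more membrane-permeable. Start at about 3 µg/h subcutaneously for 48 hours, confirm a plateau, and collect both plasmas on day 17.5 for an assay that quantifies 0.2 ng/mL. Diet may alter binding, so measure unbound fractions by equilibrium dialysis in each group. Multiply each total ratio by the fetal unbound fraction over the maternal one.

If activity has halved, expect a rise of roughly 75%. Include knockout or inhibitor controls to show that your assay responds. If they respond and the obese group clearly does not, a search for compensation becomes worthwhile.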